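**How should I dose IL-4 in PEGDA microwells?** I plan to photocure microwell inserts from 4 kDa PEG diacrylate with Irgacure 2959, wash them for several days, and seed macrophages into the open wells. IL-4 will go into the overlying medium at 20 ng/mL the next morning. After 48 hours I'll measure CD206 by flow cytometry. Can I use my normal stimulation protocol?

**Best answer:** Yes. There is a real problem with these materials, but it arises when dilute IL-4 is in the precursor while the gel cures. Under those conditions, less than 2% comes back out into PBS in a form an ELISA detects. Damage from initiator radicals is probably involved, and the protein may also become tethered or caught in the forming network.

Your IL-4 arrives in the medium, days after the lamp is switched off and the inserts go into the wash. It never experiences the cure, and it does not have to escape from a gel to reach cells in open wells. Whichever explanation accounts for the poor release, it does not apply to your arrangement.

Dilute the stock into complete medium as you normally would, and give matching inserts vehicle alone so that you have an unstimulated baseline on the same surface. Keep your usual viability stain and gating controls. Then stimulate at 20 ng/mL and harvest at 48 hours as planned.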